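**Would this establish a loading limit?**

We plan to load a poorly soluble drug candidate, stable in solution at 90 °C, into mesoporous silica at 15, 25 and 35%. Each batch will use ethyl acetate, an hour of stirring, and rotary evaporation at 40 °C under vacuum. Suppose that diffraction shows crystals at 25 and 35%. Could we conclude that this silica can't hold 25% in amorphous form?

**Best answer**

You would be inferring a carrier's capacity from batches all concentrated at one low temperature. Crystals can appear because the pores are full, but they can probably also appear because a cool solution saturates before its solute has been adsorbed. Diffraction alone won't tell you which happened.

Your series could therefore understate the capacity, and commit you to a needlessly bulky tablet. For your compound that is only a suspicion, since the evidence comes from fenofibrate in one silica.

With fenofibrate, evaporation at 40 °C under vacuum leaves some crystals and slows release, whereas boiling at atmospheric pressure does markedly better. Raise the temperature before reducing the loading. Your drug tolerates it, so repeat the 25% batch with the evaporator vented, boiling at 77 °C until no liquid remains. Follow that with 30 minutes below 10 mbar. Compare hot and cool powders by diffraction, calorimetry and two hours of non-sink dissolution. If temperature was the limitation, the hot one should have fewer crystals and release faster, and you should rerun the whole series hot.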